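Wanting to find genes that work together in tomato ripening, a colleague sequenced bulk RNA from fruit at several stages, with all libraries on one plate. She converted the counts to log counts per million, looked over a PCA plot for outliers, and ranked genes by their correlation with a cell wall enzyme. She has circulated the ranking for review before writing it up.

The ranking needs one more check. Counts per million assumes that every gene scales proportionally with library size, but many do not. Those that rise faster keep a positive trend, and flat ones acquire a negative trend. Genes drifting in the enzyme's direction can climb the list, while real partners drifting oppositely sink. Using one plate may lessen the damage, but neither that nor the PCA rules it out.

She should take L as the log of each fruit's total filtered raw counts and calculate every normalized gene's Spearman correlation with L. For n fruits, only about 5% should exceed 2/√n in absolute value. She should also plot the enzyme itself against L.

If dependence is negligible, her normalization can stay. Otherwise, she should correct each gene and rank again. RUV-III with pseudo-replicates suits stages with at least 12 fruits each. With smaller groups, she can regress each gene on L and correlate the residuals. She should first check whether L tracks ripeness, since either correction could then remove ripening biology.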